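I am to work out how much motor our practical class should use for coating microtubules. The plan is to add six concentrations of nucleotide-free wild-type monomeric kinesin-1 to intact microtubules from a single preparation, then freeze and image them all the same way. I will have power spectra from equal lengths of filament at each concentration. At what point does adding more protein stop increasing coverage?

Plotting the 80 Å line against concentration is the obvious first move. Could it mislead me? It could if order varied between samples, through wobbling heads or damaged lattices, and then I would want summed segments alongside controls. But nucleotide-free wild-type heads bind in one fixed orientation, and my microtubules are intact throughout. What changes along this series is the number of filled sites, so the line is a fair guide. I will make the plot and choose the lowest concentration on its plateau.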